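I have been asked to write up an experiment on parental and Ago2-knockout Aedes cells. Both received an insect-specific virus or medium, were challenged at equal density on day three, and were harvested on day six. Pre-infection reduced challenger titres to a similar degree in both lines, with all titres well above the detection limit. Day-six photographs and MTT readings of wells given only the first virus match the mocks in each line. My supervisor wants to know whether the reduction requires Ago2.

Could the knockout's titre be low for a different reason from the parent's? That happens when losing RNA interference lets a mild virus injure the cells. A failing monolayer supports the challenger poorly, which can conceal the loss of real exclusion. Equal density at challenge would not reassure me, since injury can develop afterwards.

What I need is the condition of cells carrying the first virus at harvest, and I have it. On day six, both lines look like their own mocks and give the same MTT signal. There is no sign of damage to stand in for exclusion, so the ordinary comparison is sound.

I will calculate log10(challenge-only titre / pre-infected titre) for each line in each independent replicate, then estimate the difference between lines with a confidence interval. The knockout retains the reduction, so I will write that Ago2 is not required for exclusion with this virus pair and schedule. The interval will show how large a partial contribution remains possible. The viability readings go beside the titres, and I can start the figure today.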